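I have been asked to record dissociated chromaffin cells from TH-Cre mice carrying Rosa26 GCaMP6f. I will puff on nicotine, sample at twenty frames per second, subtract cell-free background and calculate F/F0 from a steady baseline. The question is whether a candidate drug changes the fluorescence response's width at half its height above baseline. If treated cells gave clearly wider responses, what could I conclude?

I am dividing by a baseline that may contain more than sensor. Any constant stray light there shrinks the apparent change. This probably explains why barely fluorescent TH-Cre cells give roughly sevenfold smaller ratios. For an amplitude comparison, I would suspect weak expression before physiology and consider Sox10-Cre.

But my question concerns width. A steady added glow scales every point above baseline by the same factor, so the trace crosses half height at the same moments. The compression may well occur, yet it cannot widen a response. I will measure half-widths from ordinary F/F0 traces, and conclude that treatment prolongs the response if they are consistently greater.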